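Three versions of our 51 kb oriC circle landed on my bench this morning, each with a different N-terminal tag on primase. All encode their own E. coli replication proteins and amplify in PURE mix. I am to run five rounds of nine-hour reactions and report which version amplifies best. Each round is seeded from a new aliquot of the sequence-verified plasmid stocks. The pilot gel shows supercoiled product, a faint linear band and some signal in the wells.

I should use ordinary bulk reactions and compare their full-length yields directly. Takeover by small circles becomes a concern when product seeds the next reaction, allowing rare deletions to compound their speed advantage over successive transfers. That would be a reason to try 8% dextran. Here, every round begins from verified stock, so nothing is inherited and my five rounds are simply replicates.

First, I'll measure the supercoiled DNA in each stock. This deserves the most care, since an error in input goes straight into the ranking.

Second, I'll prepare one master mix per round and split it among all three versions, so that a good or bad batch affects them equally. Each gets 50 pM template in 10 µl, dialyzed against 150 µl through a 6–8 kDa membrane, with shaking at 37°C for nine hours.

Third, I'll let unfinished molecules complete replication. A sample gets diluted fivefold in replication buffer containing supercoiling and repair enzymes plus RNase A, then spends 15 minutes at 37°C.

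Fourth, I'll run the samples on 0.5% agarose beside known dilutions of the stock and quantify the full-length supercoiled band, correcting for the fivefold dilution. A little linear DNA and some signal in the wells are normal, and I'll leave both out of the count.

Fifth, I'll divide output concentration by input concentration to obtain fold amplification. Its base-two logarithm gives the doublings in that reaction. I won't add doublings across rounds, because they don't form a lineage.

Finally, I'll compare the versions within each round and report the mean and spread across all five. If the differences are no larger than the scatter, I'll say that the assay doesn't separate the tags. Otherwise, the consistently highest version is the one I'll recommend.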